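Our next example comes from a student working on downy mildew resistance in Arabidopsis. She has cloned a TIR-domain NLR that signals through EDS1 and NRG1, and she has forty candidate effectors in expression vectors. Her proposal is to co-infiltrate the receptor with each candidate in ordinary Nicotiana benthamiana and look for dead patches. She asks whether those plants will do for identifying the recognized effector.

A transferred sensor that signals through NRC helpers can activate those of N. benthamiana without an effector, so that every patch dies. That is when you turn to nrc2/3/4 plants and a donor helper shown to stay quiet. But look at her receptor's pathway. It uses EDS1 and NRG1, so exchanging NRCs would accomplish nothing. She should proceed in ordinary plants, with one effector per patch, a known positive pair, and the usual receptor-only and effector-only controls. Patches that die only when both partners are present give her the candidates.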